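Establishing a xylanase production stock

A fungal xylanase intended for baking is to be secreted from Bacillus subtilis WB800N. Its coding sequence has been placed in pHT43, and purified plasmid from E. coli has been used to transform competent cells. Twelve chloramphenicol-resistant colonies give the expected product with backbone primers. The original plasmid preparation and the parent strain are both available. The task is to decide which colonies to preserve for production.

The evidence so far cannot identify a suitable clone. Although the usual genotype omits it, WB800 and WB800N contain a pBR322-derived plasmid at the chromosomal ispA locus. It includes bla, the ColE1 origin, much of tetA, and cat. In WB800N, neo interrupts cat but leaves its flanking parts. Backbone PCR should thus be positive before transformation. The shared DNA also lets the marker, with or without the xylanase cassette, recombine into the chromosome. Such clones are resistant but may make little or no enzyme.

The best remedy is a host without these remnants, such as KO7. Deleting wprA from it gives the same eight protease deletions. If WB800N is required, demonstrate free plasmid as follows.

1. Purify several candidates by restreaking, and include the parent in every test.
2. Amplify a vector-insert junction. A product establishes the cassette's presence but not its location.
3. Test growth on neomycin. Sensitivity suggests that vector cat has replaced the interrupted gene. Resistant clones may still be integrants.
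4. Incubate cells with 1 mg/mL lysozyme for 30 minutes at 37 °C, then miniprep them.
5. Run each preparation uncut and digested beside the original plasmid. This is the deciding test. Require free plasmid and the entire predicted fragment pattern, with neither appearing in the parent.
6. If there is too little DNA to see, transform it into E. coli and digest several recovered plasmids. Give this less weight, since rare circles excised from the chromosome can also transform.
7. Preserve only clones that pass. Check the plasmid again after expression cultures and whenever yield drops.

A passing clone may also hold an integrated copy. Where that matters, test chromosome-vector junctions or assemble its genome de novo, since reference mapping alone misses foreign DNA.

The resident insertion is well established, but the frequency of vector integration and its cost in yield are uncertain. These checks follow from the mechanism. If a verified clone secretes poorly, examine other causes, including the signal peptide.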